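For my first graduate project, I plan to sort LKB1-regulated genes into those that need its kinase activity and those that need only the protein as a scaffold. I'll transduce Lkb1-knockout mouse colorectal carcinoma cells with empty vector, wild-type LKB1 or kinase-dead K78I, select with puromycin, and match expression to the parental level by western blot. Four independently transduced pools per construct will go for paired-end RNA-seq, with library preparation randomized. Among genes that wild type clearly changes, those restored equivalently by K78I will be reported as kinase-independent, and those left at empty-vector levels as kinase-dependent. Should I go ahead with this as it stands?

My readout is transcript abundance, so I need to ask what else could make K78I resemble either wild type or empty vector. Transduction and puromycin effects are shared by all three groups. Four independent pools average out integration sites, randomized preparation handles library batches, and matching parental expression removes gross overexpression. Requiring equivalent restoration also protects me from treating a merely nonsignificant difference as rescue.

A gene restored by K78I could need only the scaffold, but it could equally need very little kinase activity. Replacing the lysine that positions ATP cripples a kinase without necessarily silencing it. LKB1 activates other kinases, including AMPK and the SIKs, so a small residual activity could build up substantial downstream signalling in stable lines. The most sensitive kinase-dependent genes might then be fully restored and land in my scaffold list. My western blot measures protein amount and cannot distinguish these cases, and every replicate would repeat the error. I have some recollection of K78I retaining activity in cells, though I am unsure of it, and nothing in my design excludes it.

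Conversely, a gene left at empty-vector levels could reflect a mutant that scaffolds poorly. Normal abundance argues against gross misfolding, though not against altered partner binding. A second mutant disabling catalysis differently would help with both ambiguities, since the two are less likely to share the same side effects.

The risk of calling kinase-dependent genes independent is serious enough that I won't sequence as planned. I'll add expression-matched D194A, which removes the magnesium-binding aspartate, and first blot all pools for phospho-AMPK Thr172 and SIK-dependent CRTC2 phosphorylation, both at baseline and under energy stress. Only mutants indistinguishable from empty vector, with wild type clearly positive, will count as inactive. I'll base the classification on those, and leave genes unresolved where two inactive mutants disagree.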